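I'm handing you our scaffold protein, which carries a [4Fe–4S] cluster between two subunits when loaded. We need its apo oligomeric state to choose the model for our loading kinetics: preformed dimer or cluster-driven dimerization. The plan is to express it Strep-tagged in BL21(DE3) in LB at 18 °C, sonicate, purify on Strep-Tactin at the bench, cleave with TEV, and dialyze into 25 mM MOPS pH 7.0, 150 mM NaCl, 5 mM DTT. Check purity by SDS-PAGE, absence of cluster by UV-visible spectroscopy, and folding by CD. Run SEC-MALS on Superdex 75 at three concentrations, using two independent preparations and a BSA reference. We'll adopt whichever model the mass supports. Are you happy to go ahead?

The mass will describe whatever species we purify, so we need to know whether that species really has an empty cluster site. Sonication and bench purification in air will probably destroy an exposed cluster, which suits us. Air can also join the freed cysteines into intersubunit disulfides, although fresh 5 mM DTT makes that less likely. TEV cleavage removes concern about the tag, and MALS measures mass independently of shape, so an elongated monomer should not fool us.

The growth medium is harder to dismiss. LB supplies zinc, and an overexpressed scaffold can outrun the cell's cluster supply. A site that bridges a cluster between subunits probably brings thiolates together from both, which is also an excellent way to bind zinc. One zinc ion could therefore hold two otherwise separate subunits together, whether acquired in the cell or from buffers after cluster loss.

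Would anything remove or reveal it? Strep-Tactin avoids adding nickel, but no stated step strips metals. DTT binds zinc, yet may compete poorly against a four-thiolate site at pH 7, while keeping those cysteines ready to bind. Zinc has no visible absorption, the protein could look well folded by CD, and SDS-PAGE would separate the subunits. A tight zinc-bridged dimer could persist at all three concentrations in both preparations. We would then choose the preformed dimer model with every check apparently passed.

I would go ahead with two additions. First, treat part of each preparation with EDTA under reducing conditions, exchange it into metal-free buffer with fresh DTT, and put it through the same CD and SEC-MALS alongside untreated protein. Second, measure zinc and iron in both by ICP-MS, and choose the model only from folded material carrying far less than one metal per dimer. I cannot say that zinc will be present, but I am confident that the current checks could miss it.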